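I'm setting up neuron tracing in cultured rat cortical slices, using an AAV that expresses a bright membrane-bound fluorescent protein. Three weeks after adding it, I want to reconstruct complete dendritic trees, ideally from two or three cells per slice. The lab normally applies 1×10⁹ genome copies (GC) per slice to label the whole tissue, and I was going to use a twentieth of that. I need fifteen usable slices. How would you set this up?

Start from the number of cells you want. Your lab's dose is designed to label thousands of neurons, so a twentieth could easily leave hundreds of overlapping trees.

Make tenfold dilutions spanning four or five orders of magnitude in PBS with 0.001% Pluronic F-68. Apply equal volumes to several slices per dilution, and count labelled neurons across each entire slice at three weeks. Choose a dilution with clearly separate cells and calculate:

**working dose = test dose × desired count/observed mean count**

Proportionality is an assumption, so test that dose and threefold either side. Check that distal dendrites remain bright enough, and recalibrate each lot.

The same reasoning governs sparse brain arteriovenous malformations in P5 Cdh5-CreERT2 mice. A seemingly small 1×10⁹ GC of Cre-dependent AAV-PHP.V1-KRAS(G12D) gives roughly 60 lesions, and getting two takes only about 3×10⁷. Those doses will not transfer to slices.

Finally, allow for blanks. A Poisson mean of two leaves about 86% of slices with a labelled neuron. If 80% stay healthy, prepare 15/(0.80 × 0.86), about 22, plus spares for overlapping cells.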